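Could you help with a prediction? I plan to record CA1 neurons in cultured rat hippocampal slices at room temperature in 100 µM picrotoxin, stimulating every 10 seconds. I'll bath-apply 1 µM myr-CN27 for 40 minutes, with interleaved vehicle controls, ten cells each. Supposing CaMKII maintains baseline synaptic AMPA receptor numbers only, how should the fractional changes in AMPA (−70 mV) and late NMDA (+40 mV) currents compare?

Let's follow one neuron through the recording. It sits at −70 mV, receiving a glutamate pulse every ten seconds, while the myristoylated peptide gradually enters the tissue and inhibits CaMKII. On our premise, its synapses then lose the share of AMPA receptors that CaMKII was maintaining. Glutamate release and NMDA receptors stay as they were. At +40 mV, roughly 100 ms after the stimulus, the AMPA current has decayed, so we can read the NMDA component almost alone.

Is the cell still at baseline when we measure it? With inhibition blocked, a cultured slice can burst, and stimulation at +40 mV admits calcium through NMDA receptors, so we might induce plasticity ourselves. That would take repeated bursts or sustained pairing, though. Stimulation at 0.1 Hz with brief depolarized epochs is a weak induction protocol, and the usual raised divalent concentrations help keep responses monosynaptic. Bursting would also be obvious in our traces.

The cell is also being dialysed for over 40 minutes, so its currents may run down. Dialysis readily removes the ability to induce LTP, but baseline transmission usually lasts much better, and our interleaved vehicle cells experience the same wait. Meanwhile, peptide entry and receptor removal will be slowish at room temperature. That could leave the decline short of its plateau, but it would not change which current declines.

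So we expect the AMPA current to fall gradually over tens of minutes relative to vehicle, while the late NMDA current stays essentially unchanged. If CaMKII maintains a fraction f of the AMPA response and inhibition is complete, the vehicle-normalized currents approach 1 − f for AMPA and 1 for NMDA, and the AMPA/NMDA ratio falls by that same fraction. The premise doesn't fix f. Equal fractional falls in both would instead suggest reduced release or a nonspecific peptide effect.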